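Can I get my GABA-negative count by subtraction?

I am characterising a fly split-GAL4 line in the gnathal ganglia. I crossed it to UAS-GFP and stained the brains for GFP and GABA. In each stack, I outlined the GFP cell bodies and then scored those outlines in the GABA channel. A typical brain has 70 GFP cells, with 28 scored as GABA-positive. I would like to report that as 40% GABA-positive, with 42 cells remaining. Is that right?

Yes. For that brain, 28/70 is 40%, and 70 − 28 leaves 42 GABA-negative cells.

This arithmetic becomes unsafe when the smaller count comes from a separate genotype, such as an intersection using a transmitter LexA driver, FLP and a stop-cassette reporter. Those flies can show cells outside the counted parent pattern, which inflates the fraction and shrinks the remainder. You scored GABA within the GFP outlines of the same specimen, so each of your 28 cells is necessarily one of the 70. You need no extra crosses to establish that.

Go ahead and calculate the fraction and the difference for every brain. Then report their means and spread, along with the number of animals, the genotype and your criterion for calling a cell positive. Treat the animal as the unit of replication. Describe the remaining cells as GABA-negative, since this stain does not tell you which transmitter they use. A stacked bar for each brain would show the result well.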